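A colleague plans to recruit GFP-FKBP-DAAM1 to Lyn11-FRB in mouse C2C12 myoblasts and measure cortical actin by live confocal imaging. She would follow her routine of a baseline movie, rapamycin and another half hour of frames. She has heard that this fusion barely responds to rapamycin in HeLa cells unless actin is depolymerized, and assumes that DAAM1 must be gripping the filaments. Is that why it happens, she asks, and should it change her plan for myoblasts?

The effect she describes is real. In HeLa cells, free FKBP reaches Lyn11-FRB in minutes, while the DAAM1 fusion scarcely moves in an hour. Intact actin limits its movement, and latrunculin A lets it spread between the remaining actin foci and, given rapamycin, reach the membrane. Filament binding is only one possible reason, since the network could also obstruct the large fusion or cover its tag. Photobleaching would not predict recruitment, as most DAAM1 appears mobile even with actin intact.

The problem has not been established in myoblasts, so her plan should begin with one pilot dish.

First, she should co-express the anchor, the GFP fusion and free FKBP in a second color. After taking baseline images, she should add 1 µM rapamycin alone and watch both proteins over her intended half hour.

If enough DAAM1 relocates for her cortical measurement, she should keep her routine. If neither protein moves, she should troubleshoot the rapamycin or the anchor. If only free FKBP moves, she should try adding 500 nM latrunculin A to the same dish and look for clear GFP enrichment at the membrane, even if some stays in the cytoplasm. Should the fusion still stay put, the things to examine are access to its tag and other tethers.

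If latrunculin does bring it to the membrane, she should adopt the combination and include an actin reporter. She can add both drugs together and wash once actin has shrunk to small foci and DAAM1 has arrived. In HeLa cells that takes roughly 15–20 minutes, and the foci last only about five, so frames should be frequent. She should then switch to latrunculin-free medium containing 1 µM rapamycin, image regrowth immediately, and score cortical actin against myoblasts given the same pulse and wash without rapamycin.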